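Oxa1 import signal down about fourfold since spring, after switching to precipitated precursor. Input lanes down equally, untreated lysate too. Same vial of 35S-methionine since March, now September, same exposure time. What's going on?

Your 35S has decayed. Its half-life is about 87 days, so March to September is roughly two half-lives, leaving a quarter of the activity. That matches your fourfold drop. Since the inputs and untreated lysate fell equally, the precipitation isn't to blame and your import efficiency is unchanged.

Order a fresh vial and translate a new batch of Oxa1, because any stored labelled lysate has decayed at the same rate. Meanwhile, expose about four times longer on a phosphor screen. Adding more old label gives limited benefit, and I wouldn't compensate with much more lysate, since that changes the import conditions.

To confirm, calculate the protected mature band as a percentage of input on a spring gel and a recent one. The values should agree, and your summer data remain usable when normalised that way. If fresh label doesn't restore the signal, check the RNA and try a new aliquot of reticulocyte lysate, as both suffer from repeated thawing.

When the new vial arrives, split it into small aliquots at -80 °C to limit oxidation, and write the reference date on the box. Replacing it every two to three months will keep your exposures manageable.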